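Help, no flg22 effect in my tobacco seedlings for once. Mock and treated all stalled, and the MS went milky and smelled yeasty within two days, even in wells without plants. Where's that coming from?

That is almost certainly microbial contamination, probably yeast, and my best bet is the MS bottle or something added to all of it, especially a sucrose stock. Cloudy wells without plants point away from the seeds, and affected mocks point away from the flg22. Turning milky within two days suggests a heavy inoculum, such as a stored solution that was already growing something. Next would be shared water, tips or reservoirs, followed by the plates or the hood. With the controls stalled too, this run tells you nothing about flg22.

Swirl the leftover medium and stocks against the light, looking for haze or sediment, although clear liquid can still be contaminated. To find the source, incubate some leftover MS in a sterile tube at 28 °C for two or three days. Alongside it, put freshly autoclaved MS with sucrose in separate tubes, one untouched and one with each additive or the water. Also dispense some into a plate from the same pack using your usual equipment. Growth in the old MS or an additive tube identifies that solution, while growth only in the plate implicates plastics or handling. If the untouched tube clouds, check the autoclave.

You can restart while that runs. Autoclave the affected plates unopened, discard the opened solutions once sampled, and clean the hood and pipettes with 70% ethanol. Autoclave fresh MS at 121 °C for 15 to 20 minutes in single-use bottles, pass heat-sensitive additives through a 0.22 µm filter, and use new plates, tips and seedlings. Take a fresh flg22 aliquot too, in case a shared tip reached the old one. Don't try rescuing the seedlings with antimicrobials, as their defences may already be triggered.

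In future, leave each batch of medium at room temperature for three days before use, since refrigeration hides contamination. If the problem returns with everything fresh, work in another hood and have yours checked.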